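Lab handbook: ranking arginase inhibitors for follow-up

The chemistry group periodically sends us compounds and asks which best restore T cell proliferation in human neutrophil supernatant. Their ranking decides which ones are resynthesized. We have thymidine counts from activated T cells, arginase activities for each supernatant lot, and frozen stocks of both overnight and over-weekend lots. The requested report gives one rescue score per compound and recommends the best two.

First establish how long each lot was conditioned. Neutrophils release a small stimulatory factor within minutes, but arginase suppression takes about 48 to 72 hours to dominate. An overnight lot can be rich in enzyme yet boost proliferation, leaving nothing to rescue and making good compounds look inactive.

1. Prepare harvests at 30 minutes and 24, 48 and 72 hours, spanning 0.25 to 5 million neutrophils/ml, with 150 µM arginine and dialyzed serum. This locates the suppressive window. Sparse cultures may never reach it.

2. Run each condition with and without 1 mM nor-NOHA from the start. An inhibitor added after harvest cannot replace lost arginine. Include inhibitor-only medium to reveal drug effects and arginine-free medium to show full deprivation.

3. Measure arginine at harvest and after T cell culture. Enzyme assays report only capacity, whereas these readings show depletion. Dividing T cells consume arginine too, and there is no precise cutoff.

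4. Activate T cells for 48 hours, then pulse with labeled thymidine for 16 hours. Divide counts by the same donor's activated medium control to allow for donor differences. Confirm increases by dye dilution, which shows actual division.

5. Choose a clearly suppressive condition, probably 72 hours at a few million cells/ml. Verify that 500 to 1,000 µM arginine reverses suppression, so that the screen reflects arginine loss.

6. Condition fresh lots that way with each candidate present throughout. Score each as its normalized proliferation minus that of the matched vehicle arm, and rank at equal concentrations. Do not cap values at control, because blocking arginase uncovers the stimulant and can give a severalfold overshoot.

7. Repeat the leaders in complete serum before recommending them. The timings come from a single laboratory, and the unidentified stimulant might replace a nutrient lost in dialysis. Do not assume the results extend to coculture or tumors.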